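Some Listeria innocua clones living in food plants give a clear DNA fingerprint with the enzyme AscI and none with ApaI, possibly because of methylation. A survey requiring both fingerprints erases these residents and underestimates persistence. In general, an eligibility rule concentrates its mistakes in whichever real class cannot satisfy it.

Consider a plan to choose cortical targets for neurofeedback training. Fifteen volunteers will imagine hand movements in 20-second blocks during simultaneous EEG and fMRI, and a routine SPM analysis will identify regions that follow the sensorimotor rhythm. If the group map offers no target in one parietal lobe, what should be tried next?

This search, too, screens for eligibility first, so a blank may mean that a real candidate was never admitted. Brightness takes the place of the second fingerprint, and dim cortex that of the overlooked clone. A useful target could be abandoned. Adding volunteers cannot fill such a hole, because the group mask keeps only voxels present in all of them.

The next step is to examine the masks and mean images, since EEG apparatus, probably the cables, can darken cortex until SPM discards it. Locate each person's gaps on the anatomy. A bacterial isolate can simply be kept, but these voxels need refitting. Where signal remains, divide the grand mean by each person's normalised, smoothed mean, protecting against near-zero divisors, and multiply their smoothed volumes by the result. Rerun both model levels and confirm coverage. If usable signal cannot be recovered, record the region as not assessable.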